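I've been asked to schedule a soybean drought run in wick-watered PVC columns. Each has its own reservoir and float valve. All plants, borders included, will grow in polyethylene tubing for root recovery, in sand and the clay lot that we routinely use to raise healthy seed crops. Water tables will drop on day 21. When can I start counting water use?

Competition for water is the obvious worry, but separate reservoirs rule it out.

My timetable does assume normal growth, and a container or medium can quietly undermine that. For unknown reasons, soybean is stunted and shallow-rooted when the mix sits against bare PVC, and a clay that wicks well may still kill it before maturity. Either would call for a pilot first.

But those risks need an unlined pipe or an unproven clay. Our tubing is the very liner required, and this lot already carries plants to seed. I can keep the ordinary schedule: exclude about four days after the drop, start counting around day 25, and multiply the fall in reservoir level by its cross-sectional area.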